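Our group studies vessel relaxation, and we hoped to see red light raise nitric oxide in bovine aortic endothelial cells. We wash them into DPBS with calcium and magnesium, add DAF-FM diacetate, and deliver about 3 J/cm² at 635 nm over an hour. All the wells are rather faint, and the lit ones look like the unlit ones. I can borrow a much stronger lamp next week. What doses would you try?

Keep your present lamp and feed the cells first. Your buffer contains no respiratory substrate, which can both lower the baseline and abolish the light response. A dose series in that solution could be flat throughout.

Divide a plate between your current DPBS and DPBS plus 8 mM sodium pyruvate. If you would prefer glucose or another fuel, give it a third section, since it cannot be assumed equivalent. Succinate can even send the response downward. Use 5 µM dye at 37°C, shield matching wells in every section with foil, and apply your usual exposure.

Read straight away and over several hours. Within each section, examine the raw counts and calculate 100 × (exposed − sham)/sham. If fuel was the obstacle, pyruvate should give clearly brighter shams and a modest increase with light, perhaps 15%. That estimate is borrowed from a single retinal line, and endothelium may behave differently.

Verify any increase with an NO scavenger and illuminated cell-free dye. After that, explore dose by changing exposure time at fixed irradiance.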